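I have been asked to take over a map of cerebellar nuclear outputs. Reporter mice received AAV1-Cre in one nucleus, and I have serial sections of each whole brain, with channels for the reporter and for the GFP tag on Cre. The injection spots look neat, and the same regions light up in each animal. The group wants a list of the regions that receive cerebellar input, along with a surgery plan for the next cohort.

Before listing anything, I need to know which neurons took up virus. Fluid favors white matter, and the superior cerebellar peduncle runs from these nuclei through the parabrachial nucleus. Neurons infected there would label their own targets, and a trace of Cre turns the reporter fully on. Neat spots cannot exclude this. Neither can agreement between mice, since every surgery could leak alike.

My main job is therefore to follow the peduncle rostrally and examine the whole ipsilateral parabrachial nucleus, including its external lateral part. I'll cover the neighboring cerebellar, vestibular, and cochlear nuclei too.

Reporter alone won't answer the question, because parabrachial cells also receive cerebellar input. I'll image nuclear GFP there, in the injection core, and in ventrolateral thalamus at identical settings. Roughly speaking, faint nuclei like the thalamic ones fit transsynaptic spread, while core-like brightness suggests direct infection.

Next I'll look downstream for reuniens cells, dense fibers in the ipsilateral central and basomedial amygdala, and possibly suprachiasmatic cells. I'll drop mice with substantial parabrachial infection or robust labeling of those pathways. For the rest, I'll record trace infection and see whether each surprising target varies with it.

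Then I'll compare my list with conventional tracing. Established targets should dominate. Any region with known parabrachial input and no established input from our nucleus stays unresolved until something independent, such as retrograde tracing, confirms it. Stray cortical or striatal somata might reflect two synaptic crossings, and area postrema cells might reflect virus in the blood.

For the next cohort, I'll use small volumes aimed dorsally, accepting that I may miss real targets.

The evidence for this leak is limited and qualitative, and the route is inferred. With no validated safe volume or exclusion cutoff, I must inspect every brain. Finding leakage wouldn't disprove a projection or undermine independently established ones.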